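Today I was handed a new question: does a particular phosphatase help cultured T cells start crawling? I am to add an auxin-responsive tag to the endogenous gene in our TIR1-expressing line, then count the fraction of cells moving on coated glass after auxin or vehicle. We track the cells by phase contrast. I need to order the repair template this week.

The usual choice is a GFP-degron fusion for easy sorting, but GFP can impair the target so much that vehicle cells already crawl like depleted ones. I could get complete degradation, see no difference and wrongly dismiss the phosphatase. Phase contrast needs no fluorescence, so I'll order a linker, minimal degron and HA only. I'll sort on transient fluorescent Cas9, genotype clones and follow depletion by HA blot. Evidence for the size explanation is limited, so I'll still check on that same coated glass that vehicle-treated cells move like the parent.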